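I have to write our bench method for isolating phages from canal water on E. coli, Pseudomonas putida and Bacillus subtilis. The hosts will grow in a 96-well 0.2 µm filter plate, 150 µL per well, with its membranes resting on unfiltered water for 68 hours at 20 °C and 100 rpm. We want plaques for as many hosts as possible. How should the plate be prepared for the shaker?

For nearly three days, a few drops will be held just above a much larger body of water, on a floor that leaks. It's tempting to leave the top airy and imagine a wick, with sample rising as vapour leaves. But a reservoir doesn't dependably replenish what sits on it. Vented wells dwindle, probably from evaporation, from draining towards the lower surface, or from both.

For me that would mean weaker broth enrichments and perhaps nothing from agar, and I'd blame the canal. The evidence on covers is limited to one coliphage and its host. Even so, phages are known to enter closed wells, and closed plates work for a range of hosts, aerobes included, so I have little reason to gamble on ventilation.

The method will therefore require adhesive PCR film on every well. I'll remove the underdrain and seed each host near 10^5 CFU/mL with 1 mM CaCl2, in both broth and 0.5% agar. Then I'll press the film firmly onto all the rims, with no pinholes and no force on the membranes. The plate goes onto the water inside a lidded tray, and Parafilm goes round the tray's joint.

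I'll rehearse with a known phage at 10^6 PFU/mL, and compare starting and final volumes on every run. Where wells have shrunk, I'll correct the seal and repeat before recording a negative.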